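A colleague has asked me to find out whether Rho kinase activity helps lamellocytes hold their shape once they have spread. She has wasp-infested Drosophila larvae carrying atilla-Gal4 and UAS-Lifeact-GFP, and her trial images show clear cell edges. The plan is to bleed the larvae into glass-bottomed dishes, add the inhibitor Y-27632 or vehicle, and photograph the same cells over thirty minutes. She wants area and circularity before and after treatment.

Seeing atilla-Gal4 makes me pause, because I would avoid it as the first choice for lamellocyte RNAi. It switches on late and is weaker in these cells than Tep4-Gal4, which is active from the progenitor stage. When loss of a protein depends on hairpin expression, a late, weak driver risks a false negative.

Here the inhibitor comes from a pipette and acts on kinase already in the cell. Its effect does not depend on when Gal4 appeared or how much was made. All the driver must do is show me lamellocyte edges, and her images confirm that it does. New crosses would gain us nothing, so I am keeping her design.

First, I'll select infested third-instar larvae and discard prepupae, whose larger, longer lamellocytes would add variation. I'll pool each bleed in insect medium, divide it between dishes coated with 0.5 mg/ml concanavalin A, and allow an hour for spreading.

Next, I'll choose isolated green cells and take baseline pictures. I'll add a short concentration series of inhibitor to separate dishes, with an equal volume of vehicle in the control dish, and revisit the same positions every five minutes under low illumination.

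For each cell, I'll calculate the change in area and in circularity, using 4π × area / perimeter². I'll note dorsal ruffling separately, since the upper surface can change while the edge stays put. Then I'll repeat the experiment on different days and compare treated and vehicle dishes within each preparation.

The vehicle dishes will reveal any drift caused by handling or light. If the drug changes shape, a washout will help distinguish a reversible response from damage, and an unrelated Rho kinase inhibitor will help test specificity. If nothing changes, I'll stain for phosphorylated myosin light chain to see whether the compound worked before drawing a conclusion.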